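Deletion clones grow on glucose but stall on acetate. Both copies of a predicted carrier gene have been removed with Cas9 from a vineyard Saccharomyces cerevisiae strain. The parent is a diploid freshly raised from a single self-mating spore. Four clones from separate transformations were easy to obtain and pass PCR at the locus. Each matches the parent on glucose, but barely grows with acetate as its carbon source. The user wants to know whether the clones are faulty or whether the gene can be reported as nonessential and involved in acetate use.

This pattern usually arises when a gene is needed for one carbon source and unnecessary for another. Transformants are recovered on glucose, where the deletion costs little, and the defect appears when they are moved to acetate.

Matching nulls can mislead when the parent is heterozygous. Editing, or selection for cells that tolerate the deletion, can then make the same chromosome region homozygous in every clone, and genome-wide comparison with the parent and control edits is required. Here the parent arose from one spore whose descendants switched mating type and mated with each other. Its homologs are already essentially identical outside the mating-type locus, so there are no parental variants for such an event to unmask. Proceed with routine validation.

1. Confirm both deletion junctions and the absence of an internal gene fragment, using parental DNA as a control. This checks that no intact copy remains.

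2. Streak each clone for single colonies on glucose. Look for mixed colony sizes, since suppressors and aneuploidy can occur in any background. Sequence or backcross a clone that behaves oddly.

3. Adjust fresh cultures to equal density, and spot tenfold dilutions on glucose and acetate with the parent on every plate. Repeat with separate cultures to exclude a bad plate or inoculum.

4. Introduce the gene with its own promoter on a low-copy plasmid, and compare each clone with its empty-vector counterpart. Recovery on acetate links the defect to the deletion.

5. If rescue fails, verify the construct and check whether the clone has lost functional mitochondrial DNA, which also prevents growth on acetate.

When the genotypes hold and the gene restores growth, the clones are fit for use. Report that the gene is dispensable on glucose and required for normal growth on acetate, stating the strain, media and temperature. There is no need to delay that report to map heterozygosity.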